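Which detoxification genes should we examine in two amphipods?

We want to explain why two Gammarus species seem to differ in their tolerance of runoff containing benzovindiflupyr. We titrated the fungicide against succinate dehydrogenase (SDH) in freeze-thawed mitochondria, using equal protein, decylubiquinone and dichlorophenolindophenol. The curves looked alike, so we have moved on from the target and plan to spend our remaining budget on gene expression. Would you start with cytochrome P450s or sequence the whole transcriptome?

The usual first move would be to sequence the transcriptome and look for detoxification genes, but you have not yet excluded the target. Decylubiquinone competes with your fungicide for the quinone site. In the simple case, IC50 = Ki × (1 + [Q]/Km), so species with different Km values can give matching curves despite different sensitivities. Unequal enzyme activity at equal protein can blur things further.

Settle this cheaply by measuring succinate:cytochrome c reductase, with no quinone beyond what the membranes contain.

First, equalize uninhibited SDH activity between the preparations. Assay them in 25 mM phosphate at pH 7.5, containing 0.1 mM EDTA, 10 mM succinate, 0.5 mM cyanide and 3 µM rotenone. Antimycin must stay out because the reaction needs complex III.

Next, preincubate with succinate, followed by fungicide. Cover nanomolar through several hundred micromolar where solubility allows, with identical DMSO throughout. Add 50 µM oxidized cytochrome c and measure the increase at 550 nm. After subtracting the rate left in 20 mM malonate, fit v/v0 = 1/(1 + ([I]/IC50)^h), in which v0 is the rate with solvent alone and h is the slope.

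Then titrate both species using 20 mM glycerol-3-phosphate as the substrate. It skips SDH while still depending on native quinone and complex III, which some newer fungicides also inhibit. An IC50 far above the succinate value, commonly by over tenfold, places the effect at SDH. If this route responds, examine its dehydrogenase by itself and antimycin-sensitive decylubiquinol:cytochrome c reductase. The second test needs added quinol and is only indicative. A control IC50 close to the succinate value leaves both complexes in play.

I don't know how big the bias is in amphipods. You can check by giving partly inhibited and vehicle reactions 80 µM decylubiquinone, which should lessen percent inhibition. If complex III proves defective or more sensitive, or you need Ki or work with purified SDH, use a defined quinone titration instead.

Now choose your next experiment. If the new IC50s still agree, uptake and metabolism are sensible places to look. If they separate and the controls point to SDH, the target remains a candidate, although a pathway IC50 alone cannot explain an animal's tolerance.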